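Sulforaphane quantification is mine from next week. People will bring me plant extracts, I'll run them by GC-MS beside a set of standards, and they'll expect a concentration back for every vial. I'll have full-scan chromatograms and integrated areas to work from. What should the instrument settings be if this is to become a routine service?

Normally I'd ramp straight up to a high temperature, but that breaks sulforaphane down to 3-butenyl isothiocyanate within the column. The result is a smaller peak preceded by a wide hump, even when the inlet and transfer line are cool. That much is established for standards on one system. How much other columns lose remains open, since their condition might contribute. People need amounts from me, so I'll park the oven at 150 °C until sulforaphane has completely eluted, and inject at 225 °C with a 20:1 split.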